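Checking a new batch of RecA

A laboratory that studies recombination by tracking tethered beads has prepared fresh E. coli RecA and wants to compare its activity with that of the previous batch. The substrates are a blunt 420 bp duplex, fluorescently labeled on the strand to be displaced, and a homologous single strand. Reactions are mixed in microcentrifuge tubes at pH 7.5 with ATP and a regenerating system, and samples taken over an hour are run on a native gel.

The important detail is that these reactions take place free in solution. Blunt duplexes a few hundred base pairs long are troublesome when immobilized for force-free tethered particle assays, where they seldom react at pH 7.5 and are better replaced by targets with 35–40 unpaired nucleotides at each end. In bulk, blunt duplexes do undergo exchange. The existing substrate and buffer are therefore suitable, and the ordinary gel assay can proceed.

Preform filaments with each batch at the same protein concentration, then start the reactions by adding duplex. Stop each timed sample with SDS and proteinase K, and separate the displaced strand from the remaining duplex by electrophoresis. For each lane, divide the displaced-strand signal by the sum of the two bands. Subtract the corresponding fraction from a reaction lacking RecA, and plot the corrected values against time.

Compare the initial slopes and final extents in replicate reactions. If the batches agree within the scatter of the replicates, accept the new preparation as comparably active in this assay.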